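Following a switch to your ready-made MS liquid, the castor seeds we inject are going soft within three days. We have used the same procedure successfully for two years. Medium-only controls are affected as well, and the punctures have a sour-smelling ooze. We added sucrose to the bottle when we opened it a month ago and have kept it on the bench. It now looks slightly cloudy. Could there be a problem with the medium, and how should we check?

Yes, the bottle is very likely contaminated. Cloudiness, sour ooze and affected medium-only controls all point to bacteria or yeast, which grow readily in MS with sucrose at room temperature. They probably entered at or after opening. Stop using it, along with any suspensions made from it.

1. Compare it with an unopened bottle, ideally from the same lot. MS salts can precipitate, but that would not explain the smell. Budding cells or abundant rods at 400x give you a same-day answer.
2. Spread 100 µL on antibiotic-free LB and PDA, and incubate at 28 °C for two to three days. Plate unopened medium and your sucrose stock alongside to locate the source.
3. Inject a few seeds with fresh medium and newly sterilised sucrose, using new needles and wiping the surface with 70% ethanol. Include your previous medium if available, and check at three days.
4. If those still soften, test your other additives and equipment, and compare the formulation and pH, normally about 5.7, with your old medium. If the unopened bottle grows anything, send us the lot number and photographs for investigation.

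Autoclave the suspect bottle after sampling, remove affected capsules and exclude their data. In future, filter-sterilise the medium after adding sucrose, refrigerate single-use aliquots, and add any acetosyringone on the day.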